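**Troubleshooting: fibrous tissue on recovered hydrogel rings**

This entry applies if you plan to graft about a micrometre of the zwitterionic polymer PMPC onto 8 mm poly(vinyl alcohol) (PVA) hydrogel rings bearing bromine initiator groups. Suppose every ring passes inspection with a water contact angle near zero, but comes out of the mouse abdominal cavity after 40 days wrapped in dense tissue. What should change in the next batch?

Shorten the polymer chains and drop the wetting requirement. Micrometre PMPC on PVA causes capsules in the mouse abdomen several times thicker than those on uncoated PVA, even with perfect wetting. Nanometre PMPC attracts only a few immune cells there and prevents encapsulation at 40 days, but it wets so much like uncoated gel that your inspection would reject it. The thick layer's greater roughness is a possible culprit, as is its depth, and the correction is the same in either case.

1. Start with fresh initiator-bearing rings. Reserve some as controls, together with some entirely untreated rings.

2. Add free initiator to the grafting mixture, since this is what restricts chain length. Use 50 mM 2-hydroxyethyl 2-bromoisobutyrate with 500 mM monomer, 10 mM NaBr and 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4), all in water. The nominal product has ten repeat units.

3. With the rings immersed, purge with argon for 30 minutes or longer. Expose them to 365 nm light for 20 hours and wash well.

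4. Replace the droplet inspection with a surface phosphorus measurement, which detects the graft even when wetting is unchanged.

5. Scan hydrated untreated, old-recipe and new-recipe rings on an optical profilometer without changing the lens or scan area. There is no accepted passing value, but new rings that are much rougher than untreated ones are a warning. In that event, your first experiment should be a higher free initiator concentration, followed by another scan.

6. Implant the new rings and both control sets for about 40 days. Score the proportion encapsulated and the thickness of each capsule.

Retire the micrometre recipe for these implants, and switch production to the short chains once they outperform the untreated rings.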